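## A coating can remove the loss you planned to subtract

When you measure disinfection by an immobilized photosensitizer, the bacterial count can fall much further with the uncoated support than with the coated one in the dark. In a reactor packed with bare roughened acrylic (PMMA), the viable count of an *E. coli* suspension falls by roughly half in a couple of hours, lit or dark. When the acrylic is coated with the hydrophobic fluorinated sensitizer ZnF16Pc, the count barely falls until the light is on. You might expect a hydrophobic coating to increase the background loss, yet that loss nearly disappears.

Subtracting the bare control then understates the light-dependent effect, because it removes a loss that the coated support largely lacks. With a background this size, you discard about 0.3 log, or roughly 50 percentage points if you subtract percentages.

The risk arises whenever you count cells in the liquid and your control exposes them to a different surface. A sizeable loss with the bare support should alert you. It is not in itself a reason to discount your result.

## Why bare and coated acrylic differ

A likely explanation is that bacteria stick to the rough polymer and the hydrophobic coating prevents this. Alternatively, the solvent and washes used in coating may clean or alter the surface. The subtraction is wrong either way.

## Give the coated support its own dark baseline

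Run coated and bare supports, each lit and dark, at least in triplicate for the full treatment time. Plate the liquid at the start and end, and compare the two dark losses. Any extra loss in the lit bare run over the dark bare run is an effect of light alone, which you should not credit to the sensitizer.

When the coated dark loss is minimal and light alone has no effect, a workable approach is to report the coated, lit reduction uncorrected, with the controls listed separately.

## Other coatings, organisms and waters

This behaviour is established for one strain, coating and support in buffer. Other coatings, organisms, waters, flow conditions or fouled surfaces could shift the background in either direction, so measure both dark losses in your own system.

If they match, this problem does not affect you. If they differ, use the coated dark run as your baseline and do not subtract the bare support's dark loss.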